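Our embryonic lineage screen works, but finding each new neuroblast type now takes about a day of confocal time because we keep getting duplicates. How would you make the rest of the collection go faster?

I'd stop taking full stacks of unidentified clones, and switch from random to targeted labeling for the last few types. Duplicates are inevitable late in a random screen: with 30 equally likely types, the last one alone takes about 30 clones, and rare ones take far more.

1. List what's missing and make a recognition sheet from the published lineages, showing position, axon routes and delamination time.
2. Triage at 20x on a widefield or spinning disk, or with a coarse confocal stack of under a minute. Line embryos up ventral side to the coverslip, save the promising positions and run the detailed stacks unattended. Keep ambiguous clones, since rare types can resemble common ones.
3. If you induce by an early heat shock and lack late-forming neuroblasts (such as NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 or NB6-4), shock a separate cohort at stage 11, six to seven hours after laying at 25°C. Flybow seems to recombine only once a neuroblast has delaminated, so early shocks tend to miss these, and a longer shock mostly adds overlaps. Other systems may differ, so compare early and late cohorts before scaling up.
4. Use regional drivers for the gaps, such as engrailed for rows 6 and 7, gooseberry for rows 5 and 6, or eagle for NB2-4, NB3-3, NB6-4 and NB7-3. Pair them with permanent labeling if expression fades, and start the crosses now.

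For the final one or two, a lineage-specific split-Gal4 is often quickest, or DiI labeling if someone nearby has the skill. Keep tallying the duplicates you skip, because they give you frequency data, and record which clones came from each shock window or targeted search.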